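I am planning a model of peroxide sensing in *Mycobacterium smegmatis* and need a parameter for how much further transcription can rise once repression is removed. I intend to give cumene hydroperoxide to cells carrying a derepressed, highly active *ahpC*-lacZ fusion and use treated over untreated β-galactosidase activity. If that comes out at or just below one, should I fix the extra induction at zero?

No, that could erase a real response. In *M. smegmatis* given cumene hydroperoxide, this derepressed reporter's activity slips slightly while its mRNA rises a little.

Measure lacZ mRNA by quantitative RT-PCR in three or more independent cultures, with a stable reference and controls lacking reverse transcriptase. With near-perfect efficiency, fold change is 2^(ΔCt control − ΔCt treated), where ΔCt is the lacZ threshold cycle minus the reference's. Enzyme values would qualify only after surviving the oxidant in extract and matching mRNA in cells. Fit your parameter to the transcript data.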